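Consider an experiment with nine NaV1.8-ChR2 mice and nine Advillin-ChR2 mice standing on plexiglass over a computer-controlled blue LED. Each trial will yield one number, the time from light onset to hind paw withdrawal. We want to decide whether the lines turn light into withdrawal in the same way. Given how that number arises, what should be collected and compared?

The usual comparison of mean pulse latencies samples one kind of neural input and ignores consistency. A latency arises when light drives afferent spikes and those spikes trigger withdrawal. Abrupt stimuli synchronize spikes more than gradual ones, and ChR2 desensitizes in sustained light. A pulse and a ramp therefore supply different inputs, and agreement under one does not imply agreement under the other. Indeed, ramps make NaV1.8-ChR2 mice withdraw early and consistently, while Advillin-ChR2 mice withdraw much later on some trials.

Now write a latency, for a given waveform, as t = m + e, where m is that mouse's mean and e is the trial's deviation. Averaging removes e, yet most of the ramp spread lies there. To retain it, calculate CV = s/m, where s is the standard deviation of that mouse's trials. Trials from one mouse share m, so they are not independent replicates.

Accordingly, give every mouse both 100 ms pulses and seven 15 s ramps ending at withdrawal. For each waveform, plot cumulative latencies and compare the nine typical latencies and nine CVs from each line.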